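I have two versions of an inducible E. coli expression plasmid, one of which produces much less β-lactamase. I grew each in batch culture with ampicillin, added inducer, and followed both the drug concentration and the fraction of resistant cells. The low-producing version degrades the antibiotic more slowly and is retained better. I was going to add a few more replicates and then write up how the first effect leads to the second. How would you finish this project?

Data like yours arise when induction makes a plasmid costly, presumably allowing cells that have lost it to outgrow the producers. Meanwhile, even a weakened marker can clear ampicillin within a few hours, so much of that competition happens without selection. Less β-lactamase also means less work for carriers. Your two observations may therefore be separate consequences of one change, and more replicates in ampicillin would not reveal that.

Spend the effort on growing both plasmids with and without antibiotic, each with and without inducer. From induction onward, plate every few hours and again next morning. Divide selective counts by plain counts, choosing a dose that kills only plasmid-free cells. Then find the new plasmid's advantage over the old in each medium by subtraction.

Credit selection only if removing ampicillin reduces that advantage, and check this against the measured time that the drug stays inhibitory. If the advantage is unchanged, call it independent of selection. Lower marker burden is then the probable cause, however small it looks beside your recombinant protein, though you will not have demonstrated it directly.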